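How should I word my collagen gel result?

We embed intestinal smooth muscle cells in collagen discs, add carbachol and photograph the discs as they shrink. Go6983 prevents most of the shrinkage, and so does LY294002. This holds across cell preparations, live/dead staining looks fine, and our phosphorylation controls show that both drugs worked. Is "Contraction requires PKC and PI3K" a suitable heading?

The usual reading credits each inhibitor's named kinase, but overlooks shared off-targets. Both drugs reportedly affect L-type calcium channels, which could stop contraction while passing all your controls.

Treat fresh gels with unrelated inhibitors, using a PKC pseudosubstrate and replenished wortmannin (up to 1 µM), and verify kinase inhibition. Try PMA alone to assess sufficiency, and nifedipine and diltiazem individually to probe the channel.

Name a kinase only if independent inhibitors agree. Any channel claim also needs knockdown and calcium measurements. Meanwhile, write "Contraction is sensitive to Go6983 and LY294002."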